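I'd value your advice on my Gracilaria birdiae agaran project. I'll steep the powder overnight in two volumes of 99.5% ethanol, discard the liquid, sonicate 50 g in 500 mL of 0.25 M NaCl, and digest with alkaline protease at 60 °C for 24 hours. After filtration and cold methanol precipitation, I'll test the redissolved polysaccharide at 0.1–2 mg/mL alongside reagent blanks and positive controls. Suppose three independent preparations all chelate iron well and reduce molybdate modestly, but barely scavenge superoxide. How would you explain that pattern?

I start with what this extraction should give me: a sulfated galactan, rich in hydroxyl groups and carrying negative charges, with much of its associated protein digested away. Such a polymer can bind Fe(II) and keep it from a colorimetric indicator without being a good electron or hydrogen donor. Binding iron and quenching superoxide are different jobs, so I wouldn't expect those results to track each other.

I do wonder whether seaweed phenolics could come through and supply the activity, since one small ethanol steep is hardly exhaustive and reagent blanks wouldn't reveal them. But Gracilaria is a red alga, without the abundant phlorotannins of brown seaweeds, and methanol precipitation provides a second separation that leaves most small phenolics in the liquid. To account for strong chelation, the remainder would need to bind a substantial share of the assay's iron. At that level, I'd expect catechol-like or gallate-like compounds to show conspicuous reducing power and appreciable superoxide scavenging too. The observed pattern points the other way, so traces may contribute but are unlikely to explain it.

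I also ask what the molybdate signal means. The usual phosphomolybdenum assay uses hot, strong acid, which can break an agaran into reducing sugars and degradation products. That could readily supply a modest signal. It limits what I can claim about reduction under physiological conditions, but it fits a carbohydrate origin perfectly well.

So I'd read the pattern as the ordinary behaviour of the sulfated agaran. Its anionic groups, assisted by neighbouring oxygens, bind iron; its sugars provide modest reduction under forcing conditions; and it lacks groups that react rapidly with superoxide, which its negative charge may also repel. With the positive controls working, I'd accept the weak scavenging as real and describe the preparation as mainly an iron chelator in vitro, with limited direct radical scavenging.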